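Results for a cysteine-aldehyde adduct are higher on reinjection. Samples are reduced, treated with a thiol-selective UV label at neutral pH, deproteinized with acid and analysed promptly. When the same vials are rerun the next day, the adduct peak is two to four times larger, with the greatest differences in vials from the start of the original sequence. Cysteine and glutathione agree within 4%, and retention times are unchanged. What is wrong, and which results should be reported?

Most likely, the adduct is still being labelled after acidification. Free thiols react within minutes, but the adduct's sulfur is locked in a thiazolidine ring, which acid probably opens, letting leftover label react slowly. If the batch was prepared together, the first vials had the least time to develop, so they gain most overnight. Report cysteine and glutathione if their QCs passed, but hold both sets of adduct results.

There are three explanations to separate:

1. Existing adduct is labelled slowly. Pure adduct standard should then rise to a plateau too. Give samples and calibrators the same hold in acid to reach it, without chilling or removing excess label. The cysteine adduct of pyridoxal phosphate needs about five hours at room temperature with the quinolinium label CMQT. Other adducts or labels need their own time courses.
2. New adduct forms from cysteine and aldehyde in the extract. An aldehyde spike should increase the growth. Stable cysteine does not exclude this when it is in large excess. Check that cysteine labelling is complete. Only if new formation is confirmed should you chill and inject after a short, fixed delay.
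3. A reagent product coelutes. Look for growth in a reagent blank or a changed UV spectrum, and adjust the gradient if found.

Process a standard, pooled sample, aldehyde-spiked pool and blank, keeping them at room temperature and injecting at about 0, 2, 4, 6, 8, 24 and 36 hours.

The next-day values are more likely to be right, but are reportable only if they lie on the plateau, equally aged calibrators and QCs pass, and new formation and interference are excluded. Using the original, promptly injected calibration would inflate them. If these checks fail, prepare fresh aliquots with controlled timing. A single correction factor will not work because the bias depends on vial age.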